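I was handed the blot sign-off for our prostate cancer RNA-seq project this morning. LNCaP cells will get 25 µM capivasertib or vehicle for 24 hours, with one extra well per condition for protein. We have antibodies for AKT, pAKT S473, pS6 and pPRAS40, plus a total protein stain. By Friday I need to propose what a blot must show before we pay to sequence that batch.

My first thought was to ask for equal AKT in both lanes. But this is a long, high-dose exposure to an ATP-competitive drug, which can reduce the amount of AKT. I could end up sequencing only the batches where dosing went poorly.

So the stain will be my loading reference. I'll normalize each band to it separately and express treated over vehicle. Using pAKT/AKT alone would confuse protein loss with increased phosphorylation.

My draft reads: "Release the batch if loading is even and both pS6 and pPRAS40 are below matched vehicle. A decrease in total AKT is acceptable but unnecessary."

I have no established figure for AKT loss to borrow, and these cells may show none. I'll schedule three independent pilots under our exact conditions, with viability counts. Those will also settle the direction of pAKT. I expect a rise, though this drug class sometimes lowers it.

I'll lock the cutoffs before any sequencing, once I've checked that treated pilots pass and vehicle pairs fail. If everything in a lane fades, I'll look for underloading, degradation or dying cells.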